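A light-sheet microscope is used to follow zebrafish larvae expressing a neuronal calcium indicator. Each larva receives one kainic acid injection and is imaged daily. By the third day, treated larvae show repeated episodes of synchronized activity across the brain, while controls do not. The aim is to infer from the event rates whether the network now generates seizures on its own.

Write the event rate as R(t) = f(C(t), N(t)), where C is drug concentration and N is network state. Spontaneity means that events persist when C approaches zero.

Imaging supplies only R. Elapsed time cannot eliminate C, since larvae may retain most of their kainate for days. Neither can delayed onset, since changing N may increase drug sensitivity.

Clearance is poorly characterized, so C needs independent measurement. Assay sibling heads by LC-MS/MS from injection through every imaging session, and calculate mean(t)/peak mean as a proxy. Infer spontaneity only where this is negligible and events continue.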